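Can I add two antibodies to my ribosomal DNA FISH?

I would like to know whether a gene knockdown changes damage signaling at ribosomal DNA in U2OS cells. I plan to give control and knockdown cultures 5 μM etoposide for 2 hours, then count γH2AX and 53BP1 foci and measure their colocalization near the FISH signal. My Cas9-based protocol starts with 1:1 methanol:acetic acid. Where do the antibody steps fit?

They belong ahead of that fixative. Cells exposed to it before staining lose most of their γH2AX foci, which could hide any effect of your knockdown. You would still see some weakened 53BP1 foci, so do not take that channel as reassurance.

Begin with plain methanol, prechilled, for 5 minutes at −20°C. Wash in PBS three times and block for 1 hour at 37°C in 1% BSA. Leave the primaries on overnight at 4°C and the secondaries for 1 hour at room temperature. Follow with freshly mixed, ice-cold methanol:acetic acid for 20 minutes at −20°C, three more washes and your FISH. You can skip crosslinking.

Most counts will resemble those from methanol alone, but contrast will be poorer and measured colocalization about a quarter lower. Avoid comparing those values with slides prepared another way.

Reports from different labs conflict, so first test your antibodies with no acid, early acid and late acid, and count again after FISH. If late acid holds up, use it for both cultures with a shared threshold set on finished slides.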